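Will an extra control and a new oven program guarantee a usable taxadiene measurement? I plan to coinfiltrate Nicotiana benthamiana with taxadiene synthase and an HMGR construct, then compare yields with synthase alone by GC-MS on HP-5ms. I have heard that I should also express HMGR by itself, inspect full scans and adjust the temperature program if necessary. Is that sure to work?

For detecting interference, yes. For removing it, a new oven program is only the first thing to try, and you will have to test it.

HMGR, especially when truncated, raises a leaf compound that runs almost on top of taxadiene and shares m/z 272, 257, 122 and 107. Integrating either the whole peak or those ions can then show a gain that does not exist. Leaves given HMGR by itself expose the compound, whereas empty-vector leaves do not.

Deliver synthase alone, HMGR alone and both together by the same procedure. Scan m/z 30–300 and look for 218, 203, 175 and 147 about 0.1 minute ahead of taxadiene. You can quantify normally if the compound is absent from the HMGR-only sample and the combined sample shows a taxadiene spectrum right across its peak.

Otherwise, blend the two single-construct extracts and use the blend to test altered oven programs or another column. Quantify under conditions that separate the two compounds. If none do, state that the effect of HMGR on yield is undetermined.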